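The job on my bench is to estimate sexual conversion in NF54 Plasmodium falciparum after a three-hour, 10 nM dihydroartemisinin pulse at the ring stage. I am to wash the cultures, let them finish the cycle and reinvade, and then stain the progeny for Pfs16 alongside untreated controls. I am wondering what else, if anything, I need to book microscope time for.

Labelling this result unconfirmed just because it comes from Pfs16 would undersell a sound measurement. The trouble I remember arises within the cycle in which early rings are pulsed, when staining increases but reporter and Giemsa counts stay roughly flat. My parasites will have reinvaded before I score them, and in that following cycle the three readouts agree.

I will book time for the antibody slides alone, calculate 100 × Pfs16-positive progeny / all progeny counted in each arm, and report that as conversion in the cycle after exposure.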